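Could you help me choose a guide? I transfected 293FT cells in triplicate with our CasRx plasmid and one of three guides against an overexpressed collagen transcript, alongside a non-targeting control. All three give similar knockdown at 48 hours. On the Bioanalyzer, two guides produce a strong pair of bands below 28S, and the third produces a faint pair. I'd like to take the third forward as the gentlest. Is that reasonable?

Quantify the two bands in the traces you already have, and take the third guide forward if its advantage holds across replicates. For each sample, divide the combined fragment area by the area of the fragments plus intact 28S. Subtract the mean fraction in the non-targeting wells, then compare guides. Use the peak areas themselves, because the RNA integrity number can stay normal when these bands are present.

This readout becomes misleading when the comparison is between Cas13d orthologs. They appear to differ in their preference for rRNA, so one can spare 28S while disturbing hundreds of genes. That comparison calls for measuring guide-dependent loss of an untargeted fluorescent reporter.

All your wells received the same CasRx plasmid. The enzyme's substrate preference is therefore constant, and weaker fragments at similar knockdown are reasonable evidence of less collateral activity. You don't need new constructs to make this choice. Faint bands still indicate some cleavage, so keep the non-targeting control in your later experiments.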